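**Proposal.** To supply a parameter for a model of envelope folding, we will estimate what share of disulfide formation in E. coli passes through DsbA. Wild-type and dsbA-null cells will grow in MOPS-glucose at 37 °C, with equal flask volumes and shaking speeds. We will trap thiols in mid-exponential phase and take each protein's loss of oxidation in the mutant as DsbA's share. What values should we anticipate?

**Review.** This calculation equates what a component normally does with what disappears in its absence. That fails whenever another process takes over the unfinished work. Bacteria engineered to insert phosphoserine at a stop codon illustrate the danger: without the termination factor, ordinary amino acids fill in when insertion fails, and a healthy protein yield gets credited to machinery that is barely working.

Here the stand-in is background oxidation, probably by air, which need only be faster than growth to leave a protein mostly oxidized. Anticipate large losses for some substrates and deceptively small ones for others, including OmpA. The model would assign DsbA too little of the traffic.

Equal shaking cannot correct this, because aerated mutants acquire these disulfides without DsbA. Please add an oxygen-limited pair, thinly inoculated into 15 mL screw-cap tubes that are filled completely and sealed. Harvest by OD600 0.4, directly into ice-cold TCA at 10% final, and report wild-type to mutant ratios for tubes and flasks separately. Describe these as dependence under each condition, and use pulse-chase if the model needs actual rates in air.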